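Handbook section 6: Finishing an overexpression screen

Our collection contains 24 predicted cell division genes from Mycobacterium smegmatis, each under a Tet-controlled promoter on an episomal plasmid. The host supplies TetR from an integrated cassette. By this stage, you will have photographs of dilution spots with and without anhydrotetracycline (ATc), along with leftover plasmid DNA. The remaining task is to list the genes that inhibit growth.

1. Electroporate equal amounts of every plasmid into one batch of cells lacking TetR. ATc may relieve repression only partly, leaving an inhibitor below its effective level even with extra inducer or less repressor. Include empty vector, a known inhibitor and no DNA to check baseline, sensitivity and selection.
2. Transform the same preparations into the TetR host without ATc, because normal yields there exclude poor DNA.
3. Plate dilutions on selective agar. Divide each construct's colonies per microgram by the empty vector's in that host to correct for competence.
4. Repeat independently, starting with a cutoff near 0.01. Expect inhibitors to fall roughly a thousandfold or more, whereas harmless constructs can fall tenfold. These guides rest on limited evidence, so adjust for your scatter.
5. List a gene as inhibitory if transformation or ATc spotting is reproducibly positive. Missing colonies cannot distinguish death from arrest.
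6. Record "non-inhibitory at the expression achieved" only when induction is negative and repressor-free cells transform and grow normally. Sequence their promoter and insert, because mutations can hide inhibition.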